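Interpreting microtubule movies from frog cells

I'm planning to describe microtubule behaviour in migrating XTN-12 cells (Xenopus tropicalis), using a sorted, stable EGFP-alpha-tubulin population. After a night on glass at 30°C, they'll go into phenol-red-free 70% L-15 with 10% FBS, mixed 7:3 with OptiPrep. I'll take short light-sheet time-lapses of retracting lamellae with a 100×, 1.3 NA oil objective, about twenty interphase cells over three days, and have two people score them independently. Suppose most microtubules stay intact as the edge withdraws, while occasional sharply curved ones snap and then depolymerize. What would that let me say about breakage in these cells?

Your implicit comparison is between curved microtubules that snap and neighbours that survive, so it helps to ask what else differs between them. Excited EGFP produces reactive oxygen species, and enough light can sever labelled microtubules. Neighbours receive much the same exposure, but that needn't cancel perfectly, because a strained lattice may be more vulnerable to the same damage. To explain your result, though, the light would have to break bent polymers that would otherwise survive while leaving nearly everything else intact. Short light-sheet recordings deliver a modest dose, and bending is a well-established route to breakage, so I think that is unlikely to be the main cause. Breaks becoming more frequent late in each movie, or spreading to straight segments, would change my mind.

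Curved microtubules also differ in being more likely to buckle out of focus, which can mimic a gap. That would need to account for most of your events, and it is a poor explanation in a thin lamella when you can watch two new ends separate and at least one shorten.

The imaging medium differs from ordinary culture medium too, and an osmotic shock could provoke retraction. However, the mixture contains about 18% iodixanol, which is generally well tolerated and contributes little osmotic pressure. It should remain reasonably close to amphibian tonicity, so I wouldn't expect it to create these events.

You could therefore say that, in retracting lamellae of these cells under your imaging conditions, most microtubules persist, while occasional ones break at sharp bends and then depolymerize. That supports bending-associated breakage as one route to local turnover. Report events per observed microtubule length and time, the curvature before each break, and which new end shortens. The movies wouldn't distinguish purely mechanical fracture from enzymatic severing at bends, or show that breakage drives retraction.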